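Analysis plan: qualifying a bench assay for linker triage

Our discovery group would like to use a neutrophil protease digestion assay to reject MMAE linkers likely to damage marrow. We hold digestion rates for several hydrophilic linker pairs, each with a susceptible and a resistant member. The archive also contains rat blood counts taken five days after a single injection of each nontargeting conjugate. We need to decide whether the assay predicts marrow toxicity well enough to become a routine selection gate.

The assay will be judged against new repeat-dose data. The archived counts capture acute injury, which appears to be governed largely by hydrophobicity. Protease susceptibility seems to show itself only as injury accumulates, so using day 5 as the reference could lead us to discard a useful assay.

1. Select pairs that share antibody, loading of about four drugs, antibody exposure and hydrophobicity, preferring stereoisomers. To compare nonspecific binding, hold fluorescent conjugates in plasma at 37 °C for 96 hours, then quantify high-molecular-weight material by size-exclusion chromatography.
2. Assign five rats to each conjugate and to vehicle. Administer 10 mg/kg intravenously on days 1, 8, 15 and 22. Omit interim necropsies to save resources, but retain every dose.
3. Collect neutrophil and reticulocyte counts ahead of the day 8 and day 22 injections and on day 28. Assay free MMAE where feasible, bearing in mind that cleavage can raise it at equal antibody exposure.
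4. Continue without escalation through uneventful early counts. Reexamine binding and clearance in any pair that separates sharply by day 8. Retest at a lower dose if both members severely deplete marrow.
5. On day 29, score sternum and femur for myeloid and erythroid cellularity.
6. For each pair and cell type, divide the mean day 28 count for the susceptible member by that for the resistant member. Plot these ratios, with confidence intervals, against the difference in digestion rate.

Ratios consistently below one, with supporting histology, will favor adopting the gate. Wide intervals will leave the decision open.

The distinction between acute and cumulative injury is tentative, so we will start with one pair and compare its day 8 and day 28 ratios before committing more animals. Any qualification will cover hydrophilic MMAE linkers only, and will not extend to other payloads or target-mediated effects.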